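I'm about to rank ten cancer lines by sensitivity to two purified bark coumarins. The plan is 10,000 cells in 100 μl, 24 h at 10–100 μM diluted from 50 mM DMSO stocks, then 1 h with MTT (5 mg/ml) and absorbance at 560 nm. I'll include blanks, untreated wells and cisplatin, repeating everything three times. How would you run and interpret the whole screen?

Let's start with the solvent. Diluting 50 mM to 100 μM gives 0.2% DMSO, and 10 μM gives 0.02%. Most lines need roughly 0.5–1% or more before a day's exposure matters much, so we expect a few percent effect at most, too little to mimic substantial killing.

Next we check whether anything runs out. Ten thousand cells cover roughly a fifth to a half of a well and might double once during treatment, so most lines have enough room and medium. Adding 10 μl of MTT stock supplies about 120 nmol, comfortably more than they should reduce in an hour. Slow metabolizers may give faint signals, which a quick cell dilution series will reveal.

Could the coumarins reduce MTT themselves? We have at most 10 nmol per well, which could matter for a strongly reducing catechol but is unlikely to for most coumarins. Replacing the medium before MTT removes nearly all of it, and compound-only blanks check the rest.

So we run the screen as planned. We let cells attach overnight, dose at about six concentrations with DMSO matched at 0.2%, and check for precipitate. After 24 hours we give MTT at about 0.5 mg/ml for an hour, dissolve the formazan fully, and read at 560 nm. We subtract blanks, normalize each line to its own vehicle wells, and fit IC50 values, reporting those outside the range as below 10 or above 100 μM. Cisplatin should come from a saline stock. The result ranks 24-hour loss of metabolic activity, combining death and slowed growth, with overlapping estimates treated as ties.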